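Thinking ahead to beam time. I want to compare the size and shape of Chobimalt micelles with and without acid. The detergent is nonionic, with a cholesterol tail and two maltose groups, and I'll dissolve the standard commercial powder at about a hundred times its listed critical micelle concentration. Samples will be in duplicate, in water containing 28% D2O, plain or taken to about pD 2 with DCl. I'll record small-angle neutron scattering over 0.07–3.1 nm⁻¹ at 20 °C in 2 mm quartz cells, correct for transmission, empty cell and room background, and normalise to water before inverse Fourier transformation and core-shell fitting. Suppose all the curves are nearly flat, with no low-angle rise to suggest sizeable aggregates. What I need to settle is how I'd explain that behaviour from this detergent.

Let's ask what each ingredient does besides its job. Roughly 10 mM DCl at 20 °C should hydrolyse very little sugar, and quartz is unlikely to adsorb the 99% of detergent needed to abolish micelles. Heavy water may shift aggregation slightly, but it also sets the contrast, so we need that number.

At 28% D2O, the solvent's scattering length density is about 1.4 × 10⁻⁶ Å⁻². Chobimalt, C51H86O21, has a scattering length of about 139 fm, rising to 177 fm once its thirteen hydroxyls equilibrate with this solvent. Dividing by a rough molecular volume of 1,300 Å³, we also get 1.4 × 10⁻⁶ Å⁻². We are at the match point, where the cholesterol core and sugar shell cancel and forward scattering nearly vanishes, whatever the micelle's size.

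Could the internal contrast rescue us? It can leave a broad bump at higher q, but a listed CMC of a few micromolar puts us at only about 0.4 mg/ml. That bump would be buried under incoherent scattering from 72% H2O, which empty-cell subtraction does not remove.

So we would explain the flat curves as micelles that are most likely present but contrast matched. They would tell us nothing reliable about size, shape or the effect of acid. We should run both conditions in essentially pure D2O, subtract matching solvent blanks and include higher concentrations, watching for concentration-dependent growth. Light scattering or SAXS beforehand can confirm the micelles and check that they are similar in ordinary water.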